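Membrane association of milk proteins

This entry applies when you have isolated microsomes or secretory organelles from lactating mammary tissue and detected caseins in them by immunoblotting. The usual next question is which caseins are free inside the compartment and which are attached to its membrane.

Extract with saponin in a micelle-dissociating buffer. Carbonate, even fortified with saponin, DTT and salt, leaves luminal protein that can float and appear bound.

1. Combine 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20 to disperse caseins, adding 0.1% saponin to open organelles.
2. Incubate samples for 30 minutes at 4°C, with protease inhibitors to prevent degradation.
3. Pellet (110,000 g, one hour), wash and float to recover membranes.
4. Verify that soluble protein disulfide isomerase has left, because the buffer's advantage rests on qualitative rat evidence.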